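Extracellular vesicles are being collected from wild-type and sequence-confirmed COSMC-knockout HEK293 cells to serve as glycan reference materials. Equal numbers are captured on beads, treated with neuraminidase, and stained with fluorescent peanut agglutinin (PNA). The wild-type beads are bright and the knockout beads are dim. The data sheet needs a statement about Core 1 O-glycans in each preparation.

Each reading sums background, B, and binding to Core 1 made by C1GALT1. Wild type gives W = B + normal binding. The knockout gives K = B + residual binding.

Setting K = B assumes COSMC is the only chaperone. However, limited lectin evidence suggests that COSMC2, a presumed pseudogene, substitutes inefficiently, so complete editing can leave real Core 1.

Measure B independently using identically treated C1GALT1-knockout vesicles. Subtracting and dividing gives (K − B)/(W − B), which is relative lectin binding, not glycan abundance. If it is small but reproducibly positive, write "Core 1 strongly reduced."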